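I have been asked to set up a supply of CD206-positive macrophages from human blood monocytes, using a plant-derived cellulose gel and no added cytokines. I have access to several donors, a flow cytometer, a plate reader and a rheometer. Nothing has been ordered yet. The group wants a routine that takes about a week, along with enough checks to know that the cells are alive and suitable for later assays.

My biggest decision is the purchase. The usual anionic gel is carboxylated, and would probably give me half the positive cells that phosphorylated fibrils would. Sulfated or plain cellulose would leave me near background. Since charge alone is no guide, I will specify 0.5% phosphorylated wood nanofibrils with about 0.84 mmol/g phosphate. Multiplying by 0.162 gives a degree of substitution near 0.14.

I will autoclave the gel at 121°C for 15 minutes. To avoid thinning it, I will use a positive-displacement pipette to work one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of the mixture. Seeding density needs a pilot.

Each well of a 96-well plate gets 40–50 µL, topped up to 200 µL with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin. Heparin usually comes from animals, so any animal-free replacement needs validating. I will add 100 µL of medium on day three and analyze on day six.

For every donor I want unstimulated and M-CSF/IL-4 controls, and I will record both percentage positive and fluorescence intensity, since the intensity gain varies considerably. If I compare chemistries, I must adjust solids to match storage modulus at 37°C, because equal concentrations differ in stiffness.

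ATP could read up to about threefold lower than on plastic without extra death. I will therefore add resazurin and a dead-cell dye, and measure viability directly on day six.

Finally, I should warn the group that these cells can be expected to lack CD163 and release more IL-1β than cells on plastic, so they may not replace conventional M2a macrophages. Uptake claims will need a competition control. The mechanism is unknown and the evidence covers few donors and one phosphorylated material, so I will test each delivery.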